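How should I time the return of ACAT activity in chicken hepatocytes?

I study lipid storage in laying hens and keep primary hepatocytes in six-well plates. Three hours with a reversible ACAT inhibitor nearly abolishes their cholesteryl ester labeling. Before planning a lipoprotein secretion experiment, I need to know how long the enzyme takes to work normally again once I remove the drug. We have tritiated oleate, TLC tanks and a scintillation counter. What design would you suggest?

Best answer: Most people would wash the cells and pulse them with oleate at intervals, but that exaggerates recovery. Blocking ACAT lets cholesterol collect around it within minutes. Once the drug starts leaving, even partly restored enzyme can turn that stock into more ester than the controls make. Dividing by total cholesterol won't help, because the local pool can grow without changing the total.

Take the enzyme out of its membrane and give every sample the same excess of cholesterol.

1. Allow three wells per condition and time. Wash drug and vehicle wells alike, collecting before the wash and 15, 30, 60, 90 and 120 minutes afterward.
2. Lyse each in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Save some to measure protein.
3. Vortex 10 µL into 100 µL of mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and keep on ice for five minutes.
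4. Add about 10 nmol of albumin-bound radiolabeled oleoyl-CoA, which your free oleate cannot replace. Shake for exactly ten minutes at 37°C.
5. Stop and extract with 2:1 chloroform:methanol plus 50 µg cholesteryl oleate carrier. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the cholesteryl ester band.
6. Work out (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), and plot it as a percentage of vehicle at the same time.

Inhibition by K-604 stays detectable despite the detergent and dilution. Verify that yours does by looking for dose-dependent inhibition in lysates of unwashed cells. Also confirm linearity with time and protein. If lysates exceed vehicle, examine cholesterol saturation and enzyme abundance.

The overshoot is known from mammalian lines, so run a parallel oleate pulse if you want to see whether hen cells share it.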